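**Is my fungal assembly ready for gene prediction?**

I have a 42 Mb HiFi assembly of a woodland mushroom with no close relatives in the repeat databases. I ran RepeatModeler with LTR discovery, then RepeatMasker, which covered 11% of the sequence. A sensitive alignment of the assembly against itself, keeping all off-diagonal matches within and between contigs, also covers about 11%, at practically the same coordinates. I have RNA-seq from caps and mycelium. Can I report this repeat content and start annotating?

**Best answer:** Yes, go ahead with the mask you have.

Long-read assemblies from poorly studied groups sometimes need more work because they contain long satellite arrays. RepeatModeler looks for interspersed families, and RepeatMasker's own tandem search handles short units, so those arrays can remain uncounted. The remedy then is to hardmask the interspersed repeats, run Tandem Repeats Finder, and add its intervals to the total and the mask.

Your self-alignment already answers that concern. The units of an array align to their neighbors whether or not any library describes them, so missed satellites would show up as self-matching sequence outside the mask. You have practically none.

Report about 11% of the assembly as repetitive, and give the software versions and library. If your output is not already in lowercase, convert the RepeatMasker coordinates to zero-based BED and apply `bedtools maskfasta -soft` to the original assembly. Then give that file and your RNA-seq alignments to the gene predictor.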